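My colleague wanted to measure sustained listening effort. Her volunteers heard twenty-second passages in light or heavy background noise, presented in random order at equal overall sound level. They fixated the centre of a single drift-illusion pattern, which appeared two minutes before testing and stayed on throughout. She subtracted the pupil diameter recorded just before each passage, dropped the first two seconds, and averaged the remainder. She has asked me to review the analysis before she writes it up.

Her window suits her question, and she should keep it.

Dropping the opening seconds causes trouble when the conditions are different visual stimuli that appear at the start of each trial. Even at equal luminance, their pupil traces can separate within about half a second, and a motion illusion may produce a short constriction that a late average misses. Such a comparison needs a whole-presentation mean, an early slope and matched control images.

Here, however, the pattern had been on screen for two minutes and never changed. No trial contains a visual onset, and both conditions share one image. Any response to its appearance was over long before the first passage. Her hypothesis also concerns only sustained effort, which is what a late mean measures.

She can finish in the ordinary way.

1. She should remove blinks and tracking losses by the same rules in both conditions, and confirm that fixation was comparably steady.
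2. She should keep subtracting each trial's own baseline, checking that the pupil had settled after the previous passage.
3. She should average the corrected diameter from 2 to 20 seconds on every trial, as she has done.
4. She should average those scores by condition for each listener, subtract light noise from heavy noise, and report the mean paired difference with its confidence interval.
5. She should inspect absolute diameter at the plateau. Pupils near 8 mm have little room to widen, which could conceal a difference in effort.
6. She should plot the complete traces with the scoring interval marked, so that readers can see whether any separation persists through the passage.

She does not need an early slope or additional control patterns to answer this question. If the routine checks are satisfactory, she can report the late difference as her measure of sustained listening effort.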